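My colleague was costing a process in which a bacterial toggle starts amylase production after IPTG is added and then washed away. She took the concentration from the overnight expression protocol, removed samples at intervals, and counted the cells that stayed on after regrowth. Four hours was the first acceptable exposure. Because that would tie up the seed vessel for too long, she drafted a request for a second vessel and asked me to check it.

The purchase rests on a hold time measured at one concentration. An overnight recipe need not give the fastest switching, and several times more IPTG might bring the hold below an hour. I would ask her to run 1, 2.5, 5 and 10 times that dose, each for 15, 30, 60 and 240 minutes, with the same washout and regrowth. She should then cost the shortest treatment that switches enough cells without harming growth, including the extra IPTG. The gain is uncertain for this strain, but it could make the second vessel unnecessary.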